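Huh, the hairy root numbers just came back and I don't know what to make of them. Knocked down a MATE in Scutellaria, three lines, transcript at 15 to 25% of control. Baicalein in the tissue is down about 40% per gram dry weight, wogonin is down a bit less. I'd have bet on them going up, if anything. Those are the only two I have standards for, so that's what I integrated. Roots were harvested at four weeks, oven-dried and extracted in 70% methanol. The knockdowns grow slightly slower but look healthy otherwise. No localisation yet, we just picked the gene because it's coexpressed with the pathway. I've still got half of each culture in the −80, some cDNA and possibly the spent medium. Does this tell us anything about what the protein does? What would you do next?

Not much yet, because you've probably measured only a small part of the pool. Scutellaria roots store these flavones mainly as the glucuronides baicalin and wogonoside, and their own β-glucuronidase releases the aglycones during oven-drying. Your 40% drop could reflect less total flavone or just less hydrolysis.

A real decrease would still make sense. If the MATE loads glucuronides into the vacuole, losing it could lower accumulation through feedback or turnover. That's my best guess, though slower growth could also leave the knockdowns behind in production.

First, look for the glucuronides in your existing chromatograms, as earlier peaks with similar UV spectra, and buy both standards. Then freeze-dry some frozen root without letting it thaw, extract in methanol at about 70 °C to inactivate the enzyme, and compare molar totals of all four compounds. Run the medium too, if you find it. Lower totals everywhere suggest reduced synthesis or more turnover, a shift into the medium fits failed storage, and unchanged totals point to conjugation or drying.

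Use the cDNA to check CHS-2, FNSII-2 and F6H for pathway repression, and the closest MATE paralogues for off-target silencing. If the drop holds, harvest at two, three and five weeks to separate it from growth, and localise a GFP fusion. A tonoplast signal would justify testing baicalin uptake in yeast vesicles.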